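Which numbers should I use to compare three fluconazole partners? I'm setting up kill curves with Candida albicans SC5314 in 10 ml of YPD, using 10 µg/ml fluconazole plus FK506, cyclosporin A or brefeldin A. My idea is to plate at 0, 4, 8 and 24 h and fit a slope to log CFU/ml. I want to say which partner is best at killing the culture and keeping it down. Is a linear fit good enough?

Extend the experiment to 72 h and rank the partners by how many viable cells remain then. No fit to the first day can tell you whether killing lasts. With your fluconazole dose, 1 µg/ml cyclosporin and 15 µg/ml brefeldin kill about equally by 24 h, yet the cyclosporin cultures are proliferating two days later while the brefeldin cultures sit at or below detection. FK506 at 1 µg/ml lets the yeast return as well.

Inoculate replicates at roughly 10⁵ CFU/ml, include no-drug and single-drug tubes, and add 48 and 72 h to your schedule. Wash each sample and plate it on drug-free agar, even if the tube looks empty. Spread 100 µl neat for a 10 CFU/ml limit, plus plenty of dilutions on the later days.

Net kill is log₁₀(starting CFU/ml) − log₁₀(72 h CFU/ml), and three logs is conventionally called fungicidal. Where nothing grows, use 10 CFU/ml and write "at least". Keep your slopes as a description of speed, and name the partner with the lowest 72 h count as your best.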